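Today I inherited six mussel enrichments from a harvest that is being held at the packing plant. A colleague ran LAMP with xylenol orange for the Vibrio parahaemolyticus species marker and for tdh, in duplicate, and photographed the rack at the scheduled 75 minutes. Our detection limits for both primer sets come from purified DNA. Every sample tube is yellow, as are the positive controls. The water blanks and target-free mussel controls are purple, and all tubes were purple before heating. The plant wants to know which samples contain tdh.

A hurried verdict of "unconfirmed, needs matrix validation" would misdescribe these results and delay an answer the plant can use.

My reason for hesitating over pH dyes is that amplification sometimes produces too little acid to change the colour. This can affect just one primer set in food extract, and limits measured on clean DNA give no warning. If I had a species-positive sample with a purple tdh tube, I would send that extract for qPCR or buffered LAMP before calling it negative.

Looking at the photograph again, I have no such sample. Both targets turned yellow in every replicate, so each reaction crossed the threshold and there is no negative in which product could be hiding. The tubes started purple, which means that the extracts did not simply acidify the mix on addition. The water and mussel controls also stayed purple throughout.

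The ordinary reading therefore stands. I am reporting the species marker and tdh as detected in all six enrichments and filing the photograph with the run sheet.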